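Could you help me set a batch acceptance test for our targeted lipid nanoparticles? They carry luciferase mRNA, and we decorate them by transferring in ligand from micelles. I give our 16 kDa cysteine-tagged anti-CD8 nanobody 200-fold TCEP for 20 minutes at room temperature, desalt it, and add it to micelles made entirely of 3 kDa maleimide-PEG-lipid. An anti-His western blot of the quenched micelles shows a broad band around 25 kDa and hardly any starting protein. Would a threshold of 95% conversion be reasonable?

A pass based on conversion alone would approve a batch in which much of the nanobody probably carries three lipids. Your shift is 9 kDa, or three times the lipid mass, while a single anchor should put it near 19 kDa. TCEP can reach the disulfide inside the fold, and micelles offer the resulting thiols plenty of neighboring maleimides, just as liposomes do.

1. Keep your present treatment as a reference, and compare 200-fold TCEP for 5 minutes at room temperature and 15 minutes on ice. Desalt without delay.
2. Dilute the reactive lipid with methoxy-PEG-lipid, holding total PEG fixed. About 4 mol% maleimide-lipid is the starting point for liposomes, but micelles need their own titration.
3. Examine quenched, unpurified reactions beside free nanobody on a stained gel, since these species may blot unequally.
4. Require both high conversion and a high proportion of conjugate near 19 kDa. Loss of the heavy band under gentler treatment supports over-reduction, while rising free protein suggests too little reduction or maleimide.
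5. Confirm the count by mass spectrometry, because migration only estimates it. Test finished particles on CD8-positive and CD8-negative cells, with and without competing nanobody.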